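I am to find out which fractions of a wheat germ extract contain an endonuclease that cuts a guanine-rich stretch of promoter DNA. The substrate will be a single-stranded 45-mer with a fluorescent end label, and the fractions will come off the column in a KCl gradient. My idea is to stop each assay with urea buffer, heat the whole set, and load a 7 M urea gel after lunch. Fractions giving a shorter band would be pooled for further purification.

What stands out is that a guanine-rich strand will be cooling in a different amount of potassium in every tube. Cations let some such strands fold within minutes, and they stay folded in 7 M urea, running as if shortened. I don't know that this 45-mer is one of them. If it is, I could end up chasing the salt gradient and calling it an enzyme peak. Heating before lunch would give me no protection by the afternoon.

So I'll stop the assays with EDTA, ethanol-precipitate the DNA and take it up in 7 M urea buffer without salt. Once the gel is ready, the samples get five minutes at 90 °C and go directly into the wells.

I'll also split one reaction and run my original preparation next to the desalted one, with markers. Losing the fast band while gaining full-length DNA would suggest folding. A single end label shows only one side of any cut, so I need a version with a different dye at each end. I will pool only the fractions that produce both pieces.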